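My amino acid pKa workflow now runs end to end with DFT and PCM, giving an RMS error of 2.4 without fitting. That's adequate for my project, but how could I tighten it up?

The cheapest big gain is a linear fit to experiment, done separately for carboxyl and amino groups. It needs no new jobs and often brings the RMS error below one unit. Check it by leaving out one compound at a time.

If you'd rather stay unfitted, try these in order:

- Run Gaussian 09 single points with M062X/6-311++G(d,p) SCRF=(DPCM,Solvent=Water,G03Defaults,Read), adding Radii=UAKS, Alpha=1.2, Surface=SES and ICOMP=4 in the PCM section. Use identically computed water and hydronium as your reference. This may gain half a unit over IEF-PCM, but needs ICOMP=4 to compensate for charge escaping the cavity.
- Sample conformers and tautomers at each charge, including zwitterions, and Boltzmann weight them. Optimize in solvent, using diffuse functions for the anions.
- Add one to three explicit waters per ionizable site, keeping the count equal for acid and base. This particularly helps cysteine's thiolate.

Your signed errors will guide the choice, since a steady offset favors calibration (or D-PCM, if predictions run high) while scatter suggests sampling. As 2.4 already serves your project, I'd stop after the fit.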